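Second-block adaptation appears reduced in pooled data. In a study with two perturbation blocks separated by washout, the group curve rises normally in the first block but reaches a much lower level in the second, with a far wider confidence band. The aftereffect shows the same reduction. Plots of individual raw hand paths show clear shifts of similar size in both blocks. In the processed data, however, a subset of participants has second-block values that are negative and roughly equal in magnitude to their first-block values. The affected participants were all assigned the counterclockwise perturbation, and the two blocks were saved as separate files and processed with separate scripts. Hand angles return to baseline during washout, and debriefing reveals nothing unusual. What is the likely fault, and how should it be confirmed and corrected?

The second-block script almost certainly fails to flip the sign for counterclockwise participants, or flips it twice. Opposite perturbations produce opposite hand shifts, so one group must be inverted before pooling. Otherwise the groups partly cancel, lowering the mean and widening the band for both learning and aftereffect, while the raw paths look normal.

To confirm it:

- Plot each person's second-block mean against their first, coloured by direction. The affected people should lie near the negative diagonal.
- Calculate a few hand angles directly from one affected person's coordinates in both blocks, and follow them through each script to see where the signs diverge.
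- Compare how the scripts read perturbation direction. If only some counterclockwise participants are affected, look for mismatched labels, missing entries or a hard-coded participant list.

Correct it by reprocessing both blocks from the raw data with one shared function. Subtract baseline bias, then apply the sign once, using the rotation logged for that block, so that positive always means opposing the perturbation. Carry that sign into the aftereffect and washout trials, where the logged rotation may be zero. Don't take absolute values or flip whoever looks negative, because that biases the mean upwards.

The second-block curve should then rise to about the first-block level, with a similar band. Rerun the statistics and any outlier exclusions, since valid trials may have been rejected. No new data are needed.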